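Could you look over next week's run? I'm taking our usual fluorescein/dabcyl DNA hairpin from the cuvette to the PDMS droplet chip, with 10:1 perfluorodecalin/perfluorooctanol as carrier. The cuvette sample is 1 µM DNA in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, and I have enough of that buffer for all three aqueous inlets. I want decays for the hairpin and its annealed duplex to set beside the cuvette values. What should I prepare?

Carry your present buffer over to all three inlets and run as planned. Moving this hairpin into that carrier causes trouble when the buffer is low in salt, because the droplet decay then becomes distorted while the cuvette decay stays normal. Your recipe already contains 150 mM NaCl, at which droplet and cuvette decays match for both the hairpin and its annealed duplex. Using it in every stream also keeps the salt from being diluted at the junction. Equilibrate your samples, record the decays and compare them directly with your cuvette values.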